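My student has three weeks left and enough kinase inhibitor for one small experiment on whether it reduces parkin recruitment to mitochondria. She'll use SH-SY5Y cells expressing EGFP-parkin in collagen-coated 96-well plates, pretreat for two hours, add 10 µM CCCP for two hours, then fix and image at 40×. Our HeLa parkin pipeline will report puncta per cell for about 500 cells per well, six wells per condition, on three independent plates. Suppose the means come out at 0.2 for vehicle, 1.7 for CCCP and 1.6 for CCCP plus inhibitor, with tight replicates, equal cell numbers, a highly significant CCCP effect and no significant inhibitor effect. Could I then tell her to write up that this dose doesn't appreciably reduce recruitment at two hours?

Tight replicates on three plates make noise an unlikely explanation for the null, and equal cell numbers argue against selective cell loss. The CCCP effect shows that the pipeline detects something. What matters is whether its count would fall if recruitment were, say, halved.

That is where 1.7 bothers me. Strong parkin recruitment in a flat HeLa cell typically gives many puncta, often tens. SH-SY5Y cells are smaller and rounder, and by two hours depolarised, parkin-coated mitochondria can gather into one or two perinuclear clumps. Settings tuned on HeLa could count each clump as one object, whether it holds most of the cell's parkin or only a modest share. Partial inhibition could even raise the count by leaving mitochondria more dispersed. You could then get 1.7 and 1.6 very reproducibly despite a substantial drug effect.

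Alternatively, a minority of cells might respond with many well-resolved puncta, in which case the null could be real. Or the pipeline might catch only the brightest few spots. The means can't distinguish these cases, and significance against vehicle doesn't help, because telling no recruitment from some is easier than telling some from more.

Fortunately, resolving this needs no more inhibitor and fits within three weeks. Before she uses the compound, have her run vehicle and CCCP alone with a mitochondrial counterstain such as TOM20 and compare the detection outlines with the images. Then keep that stain in the real experiment and measure the fraction of each cell's EGFP-parkin on mitochondria.

I can't say that clumps are being merged, but I am confident those counts alone wouldn't support the sentence. Tell her to write it only if the intensity measure shows a strong CCCP response and its confidence interval excludes an appreciable reduction with inhibitor.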